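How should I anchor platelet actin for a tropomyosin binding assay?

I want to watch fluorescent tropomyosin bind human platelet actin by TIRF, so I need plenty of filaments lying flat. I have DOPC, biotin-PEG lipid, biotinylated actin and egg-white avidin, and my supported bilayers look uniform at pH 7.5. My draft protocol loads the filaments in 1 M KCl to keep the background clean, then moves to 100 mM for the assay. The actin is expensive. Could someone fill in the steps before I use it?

Best answer: Change the loading buffer to 50 mM KCl. Avidin is positively charged at your pH and draws negatively charged actin towards it. At 1 M that attraction is screened, and you risk an almost empty membrane. Biotin's affinity only helps once the filament gets close enough to bind.

1. Match the salt to the linker. Use 50 mM KCl for avidin. If you need high salt, use neutravidin, which works at either 50 mM or 1 M. Native streptavidin is acidic and needs 0.5–1 M to screen its repulsion of actin.
2. Make the bilayer with about 0.1 mol% biotin-PEG lipid, saturate it with linker and rinse.
3. Prepare phalloidin-stabilised filaments with one monomer in six biotinylated.
4. Add them through a cut tip to give roughly 10–100 nM actin in the chamber. Concentrated additions tend to leave tangles.
5. Wait about ten minutes, and repeat until coverage levels off, usually after two to five additions.
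6. Rinse with five to ten chamber volumes at the loading salt concentration.
7. Inspect in TIRF and widefield. Stationary lines in TIRF are fully attached, while dots may be waving filaments held at one point. If filaments hover over mostly bare avidin, lower the salt before spending more actin. Hovering over a dense layer means it is full.
8. Run a parallel chamber with biotin-blocked linker or unbiotinylated filaments, since charge alone might hold actin on avidin. If it retains many filaments, switch to neutravidin.
9. Confirm that the layer survives the change to your 100 mM assay buffer before adding tropomyosin.

These pairings rest mostly on qualitative imaging and do not establish biotin specificity. To check them with your platelet actin, compare coverage and blocked controls at a few salt concentrations.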